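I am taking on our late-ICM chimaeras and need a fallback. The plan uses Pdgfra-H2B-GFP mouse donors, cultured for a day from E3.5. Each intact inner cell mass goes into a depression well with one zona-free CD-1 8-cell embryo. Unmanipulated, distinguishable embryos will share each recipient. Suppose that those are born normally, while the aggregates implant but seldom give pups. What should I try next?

Poor recipients would be most people's first thought, but normal births from the same females would clear them. What the wells leave uncontrolled is how an asymmetric graft lands against the cells meant to envelop it. If its epithelial side lands outward, that side may never be buried. The explanation is probably that one polarised sheet cannot extend over another, though this hasn't been proved.

For me, the epithelial side is the primitive endoderm, and the envelope is host trophectoderm. Exposed endoderm takes up part of the blastocyst wall, which allows implantation but not development to term. I might wrongly decide that these donors are simply too old.

My next run would put the endoderm directly against the blastomeres in every pair, with the epiblast away from them. I'll locate the GFP layer under the fluorescence stereomicroscope, aim it at the host in M2 with 300 µg/ml phytohaemagglutinin, and hold the two together until they adhere. After an M2 rinse, I'll inspect them again in the wells. I'll also keep some for 48 hours, when CDX2 staining should reveal a continuous outer layer with every donor cell inside.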